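The program Sniffles is meant to find missing or rearranged DNA in long sequencing reads. It accepts a large deletion only if read depth falls far enough. Real deletions can miss that mark, possibly through patchy coverage, making an affected patient appear to be a carrier.

A cell sorter is meant to purify a tissue, such as the zebrafish heart's outer layer. Rejecting every cell with a muscle signal also removes true outer cells that show it weakly, for unknown reasons. In each case, failing a rule is mistaken for not belonging.

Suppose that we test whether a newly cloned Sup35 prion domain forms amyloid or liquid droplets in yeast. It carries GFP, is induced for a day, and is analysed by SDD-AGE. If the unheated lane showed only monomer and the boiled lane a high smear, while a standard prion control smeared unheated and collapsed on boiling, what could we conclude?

We are judging a newcomer against a standard example, which invites rejecting real cases that behave differently.

| Field | Requirement | What is lost |
|---|---|---|
| Sequencing | Sufficient depth drop | Some large deletions |
| Sorting | No muscle signal | Some outer cells |
| Gel | Unheated smear that collapses | The most resistant amyloids |

Strict scoring would point us towards droplets. But droplets dissolve in SDS, leaving monomer in both lanes.

This result would instead support heat-resistant amyloid, which can partly survive boiling and sometimes enters agarose only afterwards, though how commonly is unknown. The collapsed control excludes poor heating. Score a smear in either aliquot as evidence, then check cells for thioflavin T-positive assemblies that withstand ten minutes in 10% 1,6-hexanediol with a permeabilizing agent.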